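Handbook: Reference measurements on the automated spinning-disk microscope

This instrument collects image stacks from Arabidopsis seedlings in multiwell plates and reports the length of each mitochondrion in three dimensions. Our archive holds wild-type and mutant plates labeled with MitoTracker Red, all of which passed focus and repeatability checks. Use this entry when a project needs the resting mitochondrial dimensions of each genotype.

1. Image unstained seedlings carrying a stable fluorescent matrix reporter, crossed into every mutant. These supply the reference, because dye can exaggerate size and elongation on every plate without failing a quality check.

2. Verify important results with an outer membrane reporter, since proteins can distort organelles too.

3. Keep cell layer and lighting constant. A few hours of high light lengthens mitochondria in leaf epidermis, while those in mesophyll remain round.

4. Before using dye, run stained and mock reporter wells with equal solvent, incubation, washes and waiting time. Evidence is limited, and no safe dose is established.

5. Apply one segmentation to the reporter channel, so that labels are not confounded with treatment. From group means of seedling medians, calculate 100 × (stained / mock − 1) and its confidence interval across seedlings.

6. Overlay both channels. Wider dye outlines suggest a labeling or optical artifact, but matching outlines can conceal real elongation.

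7. Cut dose and duration until the interval excludes consequential bias. Mark archived lengths as stained values, because they may be overestimates.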